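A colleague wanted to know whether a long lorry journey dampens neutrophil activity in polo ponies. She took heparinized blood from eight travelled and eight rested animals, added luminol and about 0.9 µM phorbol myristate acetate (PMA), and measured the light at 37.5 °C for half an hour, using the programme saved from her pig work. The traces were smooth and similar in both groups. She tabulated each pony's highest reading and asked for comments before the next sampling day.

Check when those highest readings occurred. If they sit at 25 or 30 minutes, they probably just mark where the instrument stopped. Pig blood peaks at about 10–15 minutes, but under these conditions horse blood peaks at around 50–60. Half an hour captures only the climb, where a slow, strong response can look identical to a weak one. Her traces therefore cannot show that travel has no effect.

She should repeat the assay on fresh blood, starting within 30 minutes of collection and reading every 5 minutes for at least 90 minutes, with a buffer control alongside. The equine timing rests on limited evidence, so she should first run a few ponies and confirm that the light declines. A maximum among the final readings calls for a longer run.

She also needs a neutrophil count from each draw. After dividing the readings by that count, she can compare whole curves in a mixed model with a random intercept per pony and autoregressive errors. Reanalysing the short traces cannot recover their missing peaks.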